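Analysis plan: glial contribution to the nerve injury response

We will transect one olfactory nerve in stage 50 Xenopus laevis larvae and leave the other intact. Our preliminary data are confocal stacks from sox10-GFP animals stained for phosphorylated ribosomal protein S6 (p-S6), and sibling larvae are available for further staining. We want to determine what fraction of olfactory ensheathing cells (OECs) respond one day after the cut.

The denominator will be vimentin-positive putative OECs. An intact nerve should contain roughly 300, distributed at all depths. Even after anti-GFP enhancement, sox10-GFP reveals only a few round, mostly superficial cells of unknown identity, so a GFP-based fraction would miss the wrapping population.

We will electroporate fluorescent dextran nasally about three days before fixation. At 24 hours after transection, we will fix for one hour, cut 300 µm horizontal slices, and apply anti-vimentin (1:250) for two nights at 4°C, also staining p-S6 and nuclei.

Using full-thickness stacks, we will count fusiform vimentin-positive cells and verify axon wrapping in anterior, middle, and posterior reslices. The responding fraction is the number of these cells positive for p-S6 divided by their total. We cannot identify OECs by p-S6, because putative fibroblasts, macrophages, and sox10-GFP-positive cells also respond. Flat cells encasing the whole nerve will be scored separately, since vimentin may label fibroblasts.

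Because marker results are mixed across laboratories, we will first compare GFP and vimentin in our own uninjured larvae.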